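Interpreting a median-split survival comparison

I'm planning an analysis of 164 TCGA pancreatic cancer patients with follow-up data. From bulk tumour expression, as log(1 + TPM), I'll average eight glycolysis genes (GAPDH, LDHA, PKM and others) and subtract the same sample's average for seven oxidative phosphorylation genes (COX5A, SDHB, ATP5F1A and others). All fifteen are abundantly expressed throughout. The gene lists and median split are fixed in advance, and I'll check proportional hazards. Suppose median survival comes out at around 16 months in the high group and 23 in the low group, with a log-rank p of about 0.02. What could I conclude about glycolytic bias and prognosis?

Your score is essentially a log ratio of two geometric means from the same sample. Because all fifteen genes are abundant, the added one hardly matters and sample-wide TPM scaling cancels. Fixing the genes and split beforehand also means the p value isn't the product of a search for the best cut-off.

The main interpretive risk is tissue composition. Pancreatic tumours contain considerable stroma and variable amounts of normal pancreas, so the score partly reflects which cells were sampled. That could be substantial enough to undermine a claim about cancer cell metabolism, but it wouldn't make an association between the bulk score and survival false.

I'd also confirm the histology, since TCGA's pancreatic collection includes a handful of neuroendocrine tumours with much longer survival. If they remain among your 164 and cluster in the low group, they could widen the gap and strengthen a modest p value. A few cases among 82 are unlikely to create the whole seven-month difference, and your subset may already exclude them.

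With that result and acceptable proportional hazards, you could conclude that higher glycolytic relative to oxidative phosphorylation gene expression in bulk tumour is associated with shorter survival in this cohort. Medians of 16 and 23 months suggest a hazard ratio of roughly 1.4 under exponential survival, though you should report the Cox estimate and its confidence interval, which will be fairly wide. That is reasonable evidence of a moderate prognostic association. Calling it independently prognostic would require adjustment for stage, grade, age and purity, and the comparison doesn't establish that glycolytic flux is higher or causes the poorer outcome.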